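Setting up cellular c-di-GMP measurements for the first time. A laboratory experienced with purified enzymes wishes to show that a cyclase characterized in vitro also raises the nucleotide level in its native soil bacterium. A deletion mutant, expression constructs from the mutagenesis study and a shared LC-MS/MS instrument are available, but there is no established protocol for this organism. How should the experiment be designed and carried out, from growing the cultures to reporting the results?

Compare wild type, the deletion mutant, and the mutant expressing either active enzyme or a catalytically dead variant, with empty vector in the first two. Active versus empty vector in the mutant is your key comparison, since other cyclases often mask a deletion. Active versus dead tests dependence on catalysis but can overstate the rise, because dead protein may itself lower c-di-GMP. That doesn't happen everywhere, so check yours against empty vector.

1. Confirm that the constructs express in this host, and pilot the extraction on wild type.
2. Grow at least three independent cultures per strain with the same antibiotics and inducer, inducing and harvesting at matched densities. Save samples for a western.
3. Quickly pellet about 5 mL at OD600 0.5 in the cold. Immediately add 300 microliters of cold acetonitrile/methanol/water (2:2:1) containing isotope-labeled c-di-GMP.
4. Leave on ice for 15 minutes, heat at 95°C for 10, cool and spin. Re-extract twice without heating, dry the pooled supernatants and redissolve in 100 microliters of water.
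5. Dissolve the pellet in 0.1 M NaOH with heating for a BCA assay.
6. Inject in random order on C18, monitoring m/z 691 to 152 in positive mode plus a confirming transition. Include blanks and standards spanning roughly 1 to 1,000 nM.

Report pmol per mg protein, showing individual cultures, confidence intervals, recovery and the quantification limit, with nondetects as upper bounds. If the peak is faint, extract more cells. If active and dead look alike despite good expression, try stationary or surface-grown cells, since the enzyme may need an activating signal.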